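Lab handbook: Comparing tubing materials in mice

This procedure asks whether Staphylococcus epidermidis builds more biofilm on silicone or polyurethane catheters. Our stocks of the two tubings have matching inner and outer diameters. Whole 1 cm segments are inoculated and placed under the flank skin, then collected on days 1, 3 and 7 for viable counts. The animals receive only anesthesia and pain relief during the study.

Segments need to be split and laid lumen down when a systemic antibiotic is being assessed, because host material plugs the stagnant channel and may keep the drug out. These animals receive no antimicrobial, so there is no drug effect to mask. Whole segments grow biofilm well and should be used here.

1. Cut all segments to the same length, so that surface areas match.
2. Soak them overnight in serum to supply the host proteins that coat real devices.
3. Incubate with about 10⁶ cells/mL for 90 minutes at 37°C to allow attachment, then rinse off loose cells.
4. Plate spares of both materials, since a difference in initial adhesion could explain later counts.
5. Implant the segments intact and without overlap, so that each has similar surroundings.
6. On each collection day, sonicate and plate them. Bacteria recovered from the lumen properly belong in the total.
7. Average log10 CFU within each mouse before comparing materials, because segments sharing a host are not independent.
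8. Repeat on another occasion to confirm that any difference is reproducible.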